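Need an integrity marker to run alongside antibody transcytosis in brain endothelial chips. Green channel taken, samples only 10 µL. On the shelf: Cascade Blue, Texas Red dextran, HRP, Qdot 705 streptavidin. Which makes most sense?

I'd use the Texas Red dextran, ideally 70 kDa. It separates well from green and reports leaks large enough to pass an antibody. Check the size on the tube, because 3 or 10 kDa also works but crosses gaps that exclude IgG.

Start at 0.1 to 0.25 mg/mL, mixed with the antibody, after removing any free dye with a suitable desalting column. Read your 10 µL in a black, low-volume 384-well plate at about 590 nm excitation and 625 nm emission, with fixed gain and standards in the same medium. Seal and spin the plate, since evaporation and bubbles matter at that volume. Include a cell-free chip and an EGTA-treated one to show what a leak looks like, and check an antibody-only sample for bleed-through.

Cascade Blue is better if you want to detect subtle junctional loosening, assuming it is the free dye, though medium background is higher in that channel. HRP is the fallback if the dextran is undetectable, because a microlitre or two is enough for a TMB assay, but it also crosses in vesicles, so it is not a pure leak marker. I'd skip the streptavidin Qdots, which despite their size appear to cross through the cells in some endothelial cultures. Brain endothelium may differ, but they could make an intact barrier look leaky.

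Run a matched nonbinding antibody too, as that is your best evidence that transport is receptor mediated.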